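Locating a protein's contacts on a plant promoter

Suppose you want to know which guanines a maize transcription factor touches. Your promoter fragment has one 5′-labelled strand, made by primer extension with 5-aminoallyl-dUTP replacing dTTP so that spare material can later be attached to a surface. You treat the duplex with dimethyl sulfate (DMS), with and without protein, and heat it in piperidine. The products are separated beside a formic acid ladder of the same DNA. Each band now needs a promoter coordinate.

Begin with the composition of the labelled strand. Thymine leaves gaps in these reactions, but aminoallyl-dU (X) gives cleavage bands in both. The ladder therefore represents A+G+X, and the DMS lanes represent G+X.

Write out every expected band, remembering that cleavage at residue n leaves n−1 labelled nucleotides. Find a distinctive cluster on the gel and number outward from it. Bands strong only in the ladder are adenines. For bands shared with the protein-free DMS lane, let the known sequence decide between G and X. If you counted only guanines upward, each X would displace subsequent assignments one guanine toward the 3′ end, and you could place the protein on the wrong promoter element.

After subtracting background and normalising to total lane signal, calculate protection as 1 − (intensity with protein / intensity without protein). Do this only for guanines, since X does not report guanine N7 accessibility.

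Evidence for cleavage at X is limited and qualitative, so confirm it in your duplex. A version made with dTTP should lack the additional bands.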